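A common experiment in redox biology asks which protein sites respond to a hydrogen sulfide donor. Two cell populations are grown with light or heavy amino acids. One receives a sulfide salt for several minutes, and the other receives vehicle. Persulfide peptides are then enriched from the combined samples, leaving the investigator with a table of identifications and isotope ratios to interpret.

These tables fill up even without treatment, because cells carry basal persulfides. Only ratios reveal induction, and a short NaSH or Na₂S exposure may produce virtually none, although polysulfide or hours of a slow-release donor can elevate most sites. Begin, therefore, by comparing vehicle, sulfide, and polysulfide in the intended cells and assay. An unchanged sulfide distribution becomes credible when the polysulfide distribution moves upward. This local check matters because findings conflict: in some cell types, sulfide salts clearly increase overall persulfidation over 1 to 24 hours. Whether cells, timing, or assay explain the discrepancy remains untested.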